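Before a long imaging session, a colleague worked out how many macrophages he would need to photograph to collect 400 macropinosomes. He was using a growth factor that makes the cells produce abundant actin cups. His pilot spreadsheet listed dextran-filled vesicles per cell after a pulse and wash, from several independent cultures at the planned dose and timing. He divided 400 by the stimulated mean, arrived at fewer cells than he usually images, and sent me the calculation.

His calculation is sound. Reducing a sample goes wrong when a rise in cups is taken as a rise in finished vesicles, because cups can linger or collapse without engulfing anything. His spreadsheet, however, counts dextran retained in vesicles after washing, under the conditions he will use. The gain was thus measured at the very stage he wants to collect. I told him to go ahead with 400 divided by the stimulated yield, rounded up, and to allow his usual margin for variation between cultures.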